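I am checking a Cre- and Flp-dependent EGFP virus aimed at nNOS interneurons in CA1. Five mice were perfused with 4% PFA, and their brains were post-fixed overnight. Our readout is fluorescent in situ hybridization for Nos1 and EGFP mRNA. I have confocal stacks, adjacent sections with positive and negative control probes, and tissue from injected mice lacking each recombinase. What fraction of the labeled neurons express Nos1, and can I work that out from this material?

Yes, you can use this material and count in the ordinary way. Fixation becomes a concern when nNOS protein is detected with an antibody, because 4% PFA can hide it, probably by masking epitopes. Brief 1% fixation helps in that setting. Your probes bind RNA, so access to nNOS epitopes plays no part, and 4% PFA is standard for your assay.

1. Examine the control probes first. The positive probe should give clear signal across CA1, and the negative probe should give very little. Exclude tissue that fails either check.

2. Define a positive cell before looking at overlap. Use the negative probe to set a threshold above background for each channel, and keep imaging settings constant.

3. Sample sections at regular intervals through the injected region, using the same anatomical boundaries in each mouse.

4. Outline EGFP-positive somata with the Nos1 channel hidden. Count each cell once, even when it spans several planes.

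5. Reveal the Nos1 channel and score each outline against your threshold. Work through individual optical planes, since a projection can assign a neighbor's transcripts to the wrong cell.

6. Calculate 100 × somata positive for both transcripts / all EGFP-positive somata separately for each animal. Show all five percentages, their mean and their spread, treating the mouse as the replicate.

7. Apply the same EGFP threshold to the animals lacking Cre or Flp. Appreciable cytoplasmic labeling there would warrant checking for recombinase-independent expression.

8. Report the result as the percentage of reporter-positive neurons with detectable Nos1 mRNA, and give the fixation, probes, thresholds and cell counts.

If the controls pass, take that percentage as your estimate of targeting specificity at the transcript level. You have no reason to prepare another cohort with weaker fixative.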